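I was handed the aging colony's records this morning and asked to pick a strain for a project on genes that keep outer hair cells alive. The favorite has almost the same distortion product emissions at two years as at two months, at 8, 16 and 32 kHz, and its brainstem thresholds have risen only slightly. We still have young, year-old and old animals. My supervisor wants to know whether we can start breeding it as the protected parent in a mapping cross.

The cross is meant to map cell survival, and nothing in these records measures that. I am tempted to reason that such steady emissions allow only a little loss. But old, well-hearing mice can keep them with roughly half to three quarters of their outer hair cells gone at the corresponding place. I could overestimate survival two- to fourfold and choose the wrong parent. Brainstem thresholds may give little warning either.

Here is what I need before breeding starts.

1. I will collect cochleae at all three ages, using recorded ears wherever possible. The year-old group should show whether loss starts early.
2. I will prepare whole mounts labeled with phalloidin and an antibody to myosin VI.
3. I will image from apex to base, logging distance from the apex and including the 8, 16 and 32 kHz places. I must protect the apical pieces during dissection, because loss can start there while the base looks excellent.
4. I will tally inner and outer hair cells separately along 100 micrometer stretches, taking extra stretches where loss is uneven.
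5. I will calculate percent survival as 100 × old density / mean young density at the same place. The young reference must be this strain, since strains start with different densities.
6. I will set survival beside amplitude change at each frequency. Where they conflict, I will check the map and neighboring fields, and keep any low count that holds up. Quieter stimuli may expose a deficit, and scanning electron microscopy would show the survivors' bundles.

The evidence for this mismatch is narrow, coming from males of one strain, so our candidate may really keep its cells. I will recommend it if the counts show that. Today I can report only that emissions were maintained at the tested levels, that survival was not assessed, and that substantial loss remains possible.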